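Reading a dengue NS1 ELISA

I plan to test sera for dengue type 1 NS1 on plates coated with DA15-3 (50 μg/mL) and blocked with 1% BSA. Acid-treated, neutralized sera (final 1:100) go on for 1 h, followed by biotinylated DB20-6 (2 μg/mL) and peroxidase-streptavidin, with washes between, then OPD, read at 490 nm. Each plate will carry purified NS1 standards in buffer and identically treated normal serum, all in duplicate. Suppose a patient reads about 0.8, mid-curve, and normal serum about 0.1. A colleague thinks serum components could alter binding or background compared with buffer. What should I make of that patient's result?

Let's follow an NS1 molecule out of the patient's serum. It starts among abundant proteins, possibly bound by the patient's antibodies. Acid loosens those antibodies and may disturb its oligomeric structure, and neutralization then restores conditions for binding. During the wait before plating, some antibody could reattach, although dilution slows that. Is our molecule still recognizable? Either damage or renewed masking would lower the signal, so neither explains a reading of 0.8.

Now it spends an hour in the well, surrounded by liquid that is only 1% serum. This is where your colleague's concern would act, with other proteins hindering capture or sticking to the plate. But they are diluted a hundredfold, the surface is blocked, and capture antibody is plentiful. Once DA15-3 holds our molecule, washing removes nearly everything else. It therefore meets DB20-6, streptavidin-peroxidase and OPD under essentially the same conditions as the standards. For general serum background to explain the result, it would have to add about 0.7 absorbance units, yet identically treated normal serum gives only 0.1 in total.

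Could something peculiar to this patient take NS1's place? A heterophile antibody can bridge two monoclonals, and normal serum would not reveal that. However, it would have to remain strong enough after acid treatment and hundredfold dilution to give a mid-curve signal. That is uncommon, and nothing here points to it.

We should read this patient as clearly positive for NS1, consistent with dengue type 1 in this assay. The buffer curve gives a reasonable approximate concentration once we account for background and multiply by 100. If we needed an exact figure, spiking NS1 into normal serum before acid treatment would measure recovery, but a modest recovery difference would not change the positive call.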